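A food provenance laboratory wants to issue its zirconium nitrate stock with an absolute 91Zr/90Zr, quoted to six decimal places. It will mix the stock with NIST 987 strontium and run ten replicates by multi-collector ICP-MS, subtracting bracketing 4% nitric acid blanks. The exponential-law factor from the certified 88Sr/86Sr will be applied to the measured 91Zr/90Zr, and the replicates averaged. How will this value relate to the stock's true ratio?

A multi-collector ICP-MS transmits heavier ions preferentially, by roughly 2% per mass unit in this range. The exponential law describes this bias with one exponent, and borrowing it from strontium assumes that zirconium has the same one. The two drift together, but their values generally differ because the elements vaporise, ionise and pass through the interface differently.

The relative error in 91Zr/90Zr is the difference in exponents multiplied by ln(91/90), or 0.011. On a ratio near 0.218, an illustrative mismatch of 0.05 gives an error of roughly 0.0001. Every replicate shares it, so neither averaging nor blank subtraction removes it. The strontium certificate's own uncertainty also reaches the fifth decimal place of the result.

The value will therefore be highly repeatable but probably offset from the true ratio in the fourth or fifth decimal place, in a direction these data cannot reveal. The laboratory should report it as strontium-normalised. An absolute value needs calibration with gravimetric mixtures of enriched zirconium isotopes, or a validated regression method allowing unequal exponents, with the digits limited by the full uncertainty.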